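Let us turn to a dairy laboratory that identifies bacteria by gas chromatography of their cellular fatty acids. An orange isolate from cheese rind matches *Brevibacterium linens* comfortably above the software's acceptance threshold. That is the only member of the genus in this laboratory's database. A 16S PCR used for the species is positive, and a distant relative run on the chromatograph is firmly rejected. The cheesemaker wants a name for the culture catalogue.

What has that rejection shown? It shows that the instrument can recognise a large difference. Our question concerns a small one. A sister species may have nearly the same fatty acids, and with no entry of its own, its best match will be the familiar name. It may share the primer sites too. The two tests can therefore agree for the same wrong reason, just as protein mass spectra and PCR can in *Streptobacillus*.

So your first step, and the most important, is to read the database's species list. With close relatives missing, write "*Brevibacterium* sp." and keep the proposed species in a note, however typical of cheese it seems.

Second, sequence almost all of the 16S gene, including its variable beginning, and compare it with type strains. Do not accept 97% or 98% as proof, because separate species often exceed those values.

Third, align and concatenate housekeeping genes suited to the genus, such as *recA* and *gyrB*. Build a maximum-likelihood tree with bootstrapping, including type strains and several confirmed isolates. Your organism earns the name by falling within the cluster. A branch next door may be something else.

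Fourth, resolve any doubt with average nucleotide identity, calculated both ways against the type strain. Species divide at about 95–96%. If nothing matches, the catalogue keeps "sp."

Finally, add profiles of sequenced strains grown under identical conditions, and examine their clustering as well as their scores. Laboratories have mixed experience of such false matches, and I cannot give you an error rate for this instrument. Test it yourself with the nearest relative you can obtain. Once the closest relatives separate reliably, routine calls can stand without sequencing.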